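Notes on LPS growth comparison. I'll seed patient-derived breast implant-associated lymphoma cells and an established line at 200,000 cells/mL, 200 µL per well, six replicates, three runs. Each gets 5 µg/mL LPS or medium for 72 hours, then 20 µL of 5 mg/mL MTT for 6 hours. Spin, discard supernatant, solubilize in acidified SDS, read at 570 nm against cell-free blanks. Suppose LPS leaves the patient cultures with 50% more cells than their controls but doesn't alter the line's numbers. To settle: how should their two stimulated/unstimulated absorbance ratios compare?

If this comparison misled you despite clean blanks and tight replicates, I would look at the step from cell number to formazan, because none of your controls tests that proportionality.

One way it could fail is a ceiling. You start with 40,000 cells per well, and one or two doublings would give roughly 80,000 to 160,000 in the controls, with 120,000 to 240,000 in the stimulated patient wells. Those are workable densities for suspension lymphoma cells, though with six hours of MTT the upper end may be on the bending part of the curve. That could trim a true ratio of 1.5. To erase it, the response would have to be almost flat by the control density, which is much less likely from this seeding than from cultures started near a million per mL. A faster-growing line might reach that ceiling, but equal cell numbers would still give a ratio of one.

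The other possibility is that LPS changes MTT reduction per cell. To abolish the contrast, it would have to raise the line's activity per cell by about half without changing its numbers, or cut the patient cells' activity by a third while making them grow. Smaller metabolic shifts are plausible, but nothing here points to changes that large in already active tumour cells. Losing some formazan when you discard the supernatant should mostly add scatter, since you spin first and treat both arms alike.

I would therefore expect the patient cultures to give the higher ratio, about 1.5 or somewhat below, and the established line to give about 1.0. If you want to quote the absorbance increase as an exact percentage increase in cells, include a cell dilution series spanning the final densities with the same six-hour incubation.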